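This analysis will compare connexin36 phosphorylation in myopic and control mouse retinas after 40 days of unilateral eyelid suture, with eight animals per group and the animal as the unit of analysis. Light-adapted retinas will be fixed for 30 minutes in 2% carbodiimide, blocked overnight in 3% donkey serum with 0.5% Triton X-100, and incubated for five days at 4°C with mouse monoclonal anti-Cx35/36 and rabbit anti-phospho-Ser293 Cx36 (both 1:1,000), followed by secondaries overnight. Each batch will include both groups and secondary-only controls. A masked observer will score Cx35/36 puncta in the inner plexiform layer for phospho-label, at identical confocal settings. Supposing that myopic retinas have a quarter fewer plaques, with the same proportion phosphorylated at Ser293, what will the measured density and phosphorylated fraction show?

Let's start with what we count. The monoclonal antibody defines the plaques, and the rabbit antibody tells us which of them carry phospho-Ser293. Density comes from the first channel, and the fraction uses those same plaques as its denominator, so losing plaques doesn't in itself change the fraction.

We are putting a mouse antibody on mouse tissue, so the anti-mouse secondary will also find endogenous IgG. Could that pad the count? If false puncta equalled a fifth of the true control count in both groups, we'd get 95 against 120, shrinking a 25% loss to about 21% and slightly lowering the myopic fraction. But retinal IgG lies mostly within vessels, which look quite different from tiny plaques, and our secondary-only controls would reveal it. With vessels excluded, we should be well below that level.

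Next, could we lose phosphate or antibody access during processing? Brief carbodiimide fixation suits these junctional epitopes, and five days with detergent gives the antibodies ample time to reach the inner plexiform layer. Some dephosphorylation before fixation could lower the absolute fraction, but to create a group difference it would have to be unequal, which is unlikely with prompt fixation, matched lighting and mixed batches.

Finally, a myopic eye is larger, so the same plaques could be spread over more retina. Mimicking a quarter fewer would take a third more area, or about 15% linear expansion. Elongation in mice is roughly a few percent, so stretching could deepen the density drop modestly but couldn't account for it.

We should therefore measure a plaque density about 75% of control, perhaps slightly lower with stretching, and an essentially unchanged phosphorylated fraction. The density of phospho-positive plaques will also fall by about a quarter, which reflects fewer plaques with no change in their likelihood of being phosphorylated.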